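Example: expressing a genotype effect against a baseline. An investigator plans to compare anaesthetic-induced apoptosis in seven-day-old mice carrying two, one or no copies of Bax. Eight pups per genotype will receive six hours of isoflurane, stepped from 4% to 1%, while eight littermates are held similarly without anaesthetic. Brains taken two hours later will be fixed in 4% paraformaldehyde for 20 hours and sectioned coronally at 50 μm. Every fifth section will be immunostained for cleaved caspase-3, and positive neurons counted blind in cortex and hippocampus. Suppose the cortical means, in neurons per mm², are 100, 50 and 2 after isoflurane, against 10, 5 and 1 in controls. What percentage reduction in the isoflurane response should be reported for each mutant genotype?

Bax permeabilises the outer mitochondrial membrane, releasing cytochrome c and leading to cleavage of caspase-3. Staining for the cleaved enzyme therefore gives a snapshot of neurons undergoing apoptosis. At seven days, some neurons are dying as part of normal development, and this also depends on Bax. Each genotype consequently needs its own control value subtracted to isolate what isoflurane adds.

Might the stain miss neurons dying by another route? That would alter the comparison if the mutants carried out substantial apoptosis without cleaving caspase-3. However, caspase-3 is the main executioner in immature neurons, it lies downstream of the gene being tested, and sampling eight hours after exposure begins suits its detection. The question concerns apoptosis, so the marker is appropriate and the counts can be used as they stand.

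With two copies of Bax, isoflurane adds 100 − 10 = 90 positive neurons per mm². With one copy, it adds 50 − 5 = 45, and with none, it adds 2 − 1 = 1.

Relative to the wild-type response, the reduction in heterozygotes is (90 − 45)/90, or 50%. In knockouts it is (90 − 1)/90, or about 99%.

The scale should be stated, because isoflurane raises counts tenfold over baseline in both wild types and heterozygotes. Losing one copy halves developmental and induced apoptosis alike, leaving their ratio unchanged even though the anaesthetic adds only half as many apoptotic neurons. Showing all six means makes this clear, and confidence intervals should be calculated with the pup as the experimental unit.

The investigator should report that the isoflurane-induced increase in cleaved caspase-3-positive cortical neurons is reduced by 50% with one copy of Bax and by about 99% with none.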